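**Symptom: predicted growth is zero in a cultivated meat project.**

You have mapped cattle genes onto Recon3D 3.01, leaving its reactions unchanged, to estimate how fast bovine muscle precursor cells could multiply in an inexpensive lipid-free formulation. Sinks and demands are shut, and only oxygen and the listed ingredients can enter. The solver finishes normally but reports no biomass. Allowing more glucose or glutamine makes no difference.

**Cause:** Nothing converts real fatty acids into the placeholders Rtotal, Rtotal2 and Rtotal3 that membrane lipids require. A triglyceride sink normally conceals this, but reopening it imports carbon and energy your formulation lacks.

**Fix:** Add three cytosolic reactions.

- Stearoyl-CoA + palmitoyl-CoA + oleoyl-CoA + octadecadienoyl-CoA ↔ 4 Rtotal-CoA
- Rtotal-CoA ↔ Rtotal2-CoA
- Rtotal-CoA ↔ Rtotal3-CoA

Use measured bovine proportions if available, keeping CoA balanced.

**Verify:** Test each donor with a temporary demand, watching the octadecadienoyl isomer because cattle cannot make linoleate. Retest growth, then check that shutting all uptake prevents ATP and carbon production.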